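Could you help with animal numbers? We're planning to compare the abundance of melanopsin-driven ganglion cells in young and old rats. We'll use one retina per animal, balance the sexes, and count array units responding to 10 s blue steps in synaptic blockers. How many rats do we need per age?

First consider that your count requires cells to perform under special conditions, and failure there can conceal an ability they ordinarily have. A mycobacterial deletion mutant can be unobtainable directly yet prove viable, possibly because getting through selection takes more than growing does.

Your special condition is firing without synaptic support, which weak melanopsin currents probably can't achieve. In mice, blockade can catch only about a third of putative cells, probably largely M1. If ageing merely weakens the currents, you could report cell loss. Results are mixed across labs, so treat this as a suspicion to test in rats.

Pilot both ages. Before drugs, compare melanopsin-high and melanopsin-low spectra, matched for rat cones and both saturating rods. Require a late increase without a similar onset increase, then run blockade. Accept either pass, as the populations may scarcely overlap. See how much the count rises, and base your power calculation on the combined count's variation between animals.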